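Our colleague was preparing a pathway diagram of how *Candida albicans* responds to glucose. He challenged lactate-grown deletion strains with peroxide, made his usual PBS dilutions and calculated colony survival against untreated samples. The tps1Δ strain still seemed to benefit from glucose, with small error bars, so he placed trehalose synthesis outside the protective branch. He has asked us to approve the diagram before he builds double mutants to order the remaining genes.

The placement of TPS1 is not yet supported, and strain construction should wait. PBS itself can kill this mutant, probably by hypoosmotic shock. His percentages therefore contain a hidden multiplier, namely dilution survival after peroxide divided by dilution survival without it. Glucose could change that multiplier and imitate protection. Small error bars would not reveal the problem.

He should split each strain and treatment among PBS, fresh medium and 1 M sorbitol, leave the samples for 20 minutes or his longest delay, and calculate plate recovery relative to medium. Unless sorbitol recovers poorly, he should then repeat the assay with it in every quench, wash and dilution. The repeat needs marker-matched prototrophs and a gentler peroxide dose for tps1Δ, identical with and without glucose. Trehalose measurements before and after peroxide would provide a separate check.

Under those conditions, he should expect the mutant's protection to disappear, which would return TPS1 to the protective branch. Because several things change together, he could not credit the diluent alone without testing it separately.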